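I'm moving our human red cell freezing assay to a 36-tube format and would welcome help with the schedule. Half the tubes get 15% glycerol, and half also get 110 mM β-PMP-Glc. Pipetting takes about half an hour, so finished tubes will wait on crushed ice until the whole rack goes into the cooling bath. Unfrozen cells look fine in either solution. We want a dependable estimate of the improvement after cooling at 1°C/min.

Replace the wait on ice with a timed 10 minutes at room temperature. Cold holding can reverse your answer, changing a gain of around 10–20 percentage points over glycerol into a comparable loss. Simply leaving the rack out is also unreliable, because protection declines by 30 minutes even while unfrozen cells look healthy.

Dispense the solutions beforehand, then add cells in small, staggered runs, each with its own controls. Do not lower the dose to compensate for waiting, as 55 mM can be worse than none. The timing has little independent support, so first try 0, 5, 10 and 30 minutes at both temperatures with paired controls.

For every run, nucleate at −5°C and hold five minutes. Continue your ramp to −50°C before transferring to −80°C, and thaw at 37°C. Report integrity as 100 × [1 − (1 − Hct) × supernatant Hb / total Hb], where Hct is the hematocrit fraction, and subtract the paired control. Assay methemoglobin too, since intact cells can contain oxidized hemoglobin.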